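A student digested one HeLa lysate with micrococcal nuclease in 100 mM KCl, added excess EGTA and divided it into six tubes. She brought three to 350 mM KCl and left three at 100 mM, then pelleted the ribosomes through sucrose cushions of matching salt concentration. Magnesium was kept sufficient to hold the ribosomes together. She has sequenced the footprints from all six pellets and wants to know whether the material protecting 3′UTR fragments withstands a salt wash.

Compare the two sets of pellets directly, dividing 3′UTR reads by all mRNA reads in each library. Here the salt can be read as an ordinary wash.

To see why, follow a fragment through its two hurdles: it must survive cutting and then reach the pellet. Its abundance is therefore proportional to starting amount × digestion survival × recovery.

Trouble arises when salt differs while the nuclease is active. Because 3′UTR footprints tolerate salt but are easily digested, cutting at 350 mM can leave a larger share than cutting at 100 mM. That effect comes from one laboratory and has mixed support elsewhere, so anyone varying digestion salt should check it by titration.

These tubes, however, came from a single digest, and EGTA stopped the calcium-dependent enzyme before the salt changed. The first two factors are identical and cancel, leaving only recovery. No extra nuclease titration is needed.

Judge the difference against the scatter among tubes. A lower share after washing indicates preferential loss, while an unchanged share indicates salt tolerance comparable to that of other footprints. Neither outcome demonstrates translation.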